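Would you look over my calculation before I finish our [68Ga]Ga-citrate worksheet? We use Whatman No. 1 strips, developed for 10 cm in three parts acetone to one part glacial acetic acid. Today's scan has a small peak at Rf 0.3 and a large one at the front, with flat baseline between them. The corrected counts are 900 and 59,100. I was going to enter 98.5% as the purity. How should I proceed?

The detail that matters is your acetone/acetic acid solvent. On paper, it leaves free gallium at about Rf 0.3 and takes gallium citrate to about 1, which matches your scan.

Paper becomes a concern when it is developed in aqueous acetate buffer. Free gallium can then form two peaks, around 0.2 and 0.95, and the upper one passes for product. The remedy in that case is to run the buffer on iTLC-SG, with a separate acid-citrate-dextrose strip for colloid. You are not using that buffer, so this gives you no reason to change strips or adjust the result.

Go ahead as you intended. Put the boundary on the flat baseline, keep your background and decay corrections, and calculate 100 × 59,100 / 60,000. Enter 98.5%, which is above the customary 95% limit, and complete your other release tests as normal.

Migration does not always agree from one laboratory to another, so check that your method file has the usual eluate-only trace, with nothing at the front, and run one if it is missing.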